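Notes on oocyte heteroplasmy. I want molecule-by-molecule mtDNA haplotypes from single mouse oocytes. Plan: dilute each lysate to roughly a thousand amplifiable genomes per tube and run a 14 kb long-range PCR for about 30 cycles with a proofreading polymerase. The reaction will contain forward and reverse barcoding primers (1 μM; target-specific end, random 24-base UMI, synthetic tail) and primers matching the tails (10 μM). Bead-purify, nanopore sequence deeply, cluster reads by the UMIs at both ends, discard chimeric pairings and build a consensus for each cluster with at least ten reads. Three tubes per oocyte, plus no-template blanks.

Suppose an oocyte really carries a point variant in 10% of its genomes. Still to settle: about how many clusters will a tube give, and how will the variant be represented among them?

Counting one cluster per genome requires each molecule to be tagged once, with its descendants keeping those tags. Here the barcoding primers remain active for all 30 cycles. Their target-specific ends can anneal to every amplicon, inside the existing UMI, and write a new one. The original genomes also get freshly tagged each cycle.

The tenfold excess of tail primers reduces this but cannot stop it. At 1 μM, barcoding primers number roughly 10¹³ molecules per tube and will not run out. If they win roughly one priming event in ten, a lineage copied 15–25 times has only about a 10–20% chance of escaping retagging. The rate would have to be well below 1% to be negligible. Retagging also replaces one end at a time, so one UMI acquires many partners, and your chimera filter will discard genuine descendants.

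You therefore won't get about a thousand clusters with a hundred carrying the variant. Expect a vast number of UMI pairs, mostly singletons or tiny families below your ten-read cut-off. The number passing will depend on depth and filtering, and could be very few, with several potentially descending from one genome. The variant should still make up roughly 10% of reads, but surviving clusters won't be independent molecules, and those founded late can turn PCR errors into apparent haplotypes. Your blanks won't reveal this.

Instead, run two cycles with barcoding primers alone, remove them with exonuclease I and bead purification, then amplify with tail primers only. Cluster numbers should then track recovered template strands, with about 10% carrying the variant.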